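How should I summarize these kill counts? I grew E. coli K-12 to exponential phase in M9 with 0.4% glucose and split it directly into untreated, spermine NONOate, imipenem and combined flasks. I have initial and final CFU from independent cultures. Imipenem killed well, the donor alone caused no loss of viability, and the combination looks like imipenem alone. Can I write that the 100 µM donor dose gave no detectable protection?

Yes, provided the replicate calculations agree with your impression. A negative result can mislead when enteric cells are tested in rich broth, where they seem to preserve proton motive force under NO and so remain easy to kill. Your cells were grown and treated in M9 glucose, so that concern does not apply. Your controls also show that the antibiotic worked and the donor was not lethal.

Go ahead with the ordinary analysis. For every flask, divide final CFU by initial CFU to obtain survival. Within each independent culture, divide survival in the combined flask by survival in the imipenem flask, and take log10. Zero means no change, while one means tenfold better survival. Plot the individual values with their mean and a 95% confidence interval, counting cultures rather than duplicate plates as replicates.

If the values cluster around zero, write that 100 µM spermine NONOate gave no detectable protection against imipenem in exponential cultures in M9 glucose. Give the antibiotic concentration and exposure time. The upper confidence limit tells readers how much protection remains compatible with your data.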